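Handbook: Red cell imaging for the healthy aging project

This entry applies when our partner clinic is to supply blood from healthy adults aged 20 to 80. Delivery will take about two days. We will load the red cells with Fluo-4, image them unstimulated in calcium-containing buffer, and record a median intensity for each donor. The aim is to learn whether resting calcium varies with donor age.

Each intensity reflects a cell's calcium, its dye content and its history since collection. In room-temperature heparin or EDTA, healthy cells' resting signal rises within three days. Whether calcium or dye behavior accounts for most of this remains open.

1. **Fill a 9 mL citrate-phosphate-dextrose-adenine (CPDA) tube to volume and ship at 4 ± 1°C.** Cold preserves the reading, and CPDA also protects it at 22°C should cooling fail.
2. **Image on arrival, within 72 hours.** The evidence covers only that window, under simulated transport.
3. Run a time course after restoring calcium, because transient overload is common. Reading at a fixed plateau time is an unproven but sensible first remedy.
4. Before recruiting, test the handling here, since laboratories report differing results. Hold several donors' CPDA and heparin blood at 4°C and 22°C for two days, shaking occasionally. Image it alongside their fresh heparin blood, prepared identically.
5. Require near-fresh hemolysis and a signal shift, including scatter, well below the age effect sought. If cold CPDA fails, adopt a condition that passes. If all fail, arrange faster delivery.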